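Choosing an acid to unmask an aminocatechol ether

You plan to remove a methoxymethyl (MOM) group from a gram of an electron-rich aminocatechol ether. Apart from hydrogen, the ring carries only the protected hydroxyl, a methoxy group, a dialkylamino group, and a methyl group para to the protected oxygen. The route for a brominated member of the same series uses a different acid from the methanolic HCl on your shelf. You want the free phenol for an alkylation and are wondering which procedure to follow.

Most chemists would reach for HCl in methanol, and for this compound that is the right choice.

The reason to hesitate comes from a related substrate. In the electron-rich bromoaminocatechol ether whose bromine lies para to the protected hydroxyl and ortho to a dialkylamino group, methanolic HCl replaces part of the bromine with hydrogen and part with chlorine. The chloride shares the bromide's aromatic splitting pattern, so proton NMR can mislead. That substrate is deprotected with HBr, generated from acetyl bromide in cold methanol.

Your ring has a methyl group in the para position and no halogen anywhere else. Whatever drives the side reaction in the bromide, your compound has no halogen to lose. Run the ordinary procedure.

1. Dissolve the protected compound in methanol in a fume hood.
2. Add methanolic HCl in excess. Allow for the amino group, which takes up acid as it is protonated.
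3. Stir at room temperature until the starting material is consumed. Follow the reaction by thin-layer chromatography as you normally would, neutralizing each sample so that the amine salt does not stay on the baseline.
4. Remove the methanol and most of the excess acid under vacuum.
5. Add aqueous sodium bicarbonate slowly, allowing for gas evolution, until the mixture is mildly basic. Avoid strong hydroxide, which can hold a phenol in the water layer.
6. Extract with an organic solvent such as ethyl acetate, dry the extracts, filter, and concentrate.
7. Record the usual proton NMR spectrum to confirm that the MOM methylene and methyl signals have gone, and calculate the yield as the free base.

You do not need acetyl bromide or a preliminary screen for halogen loss. Deprotect the whole gram with HCl and take the phenol on to the alkylation.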